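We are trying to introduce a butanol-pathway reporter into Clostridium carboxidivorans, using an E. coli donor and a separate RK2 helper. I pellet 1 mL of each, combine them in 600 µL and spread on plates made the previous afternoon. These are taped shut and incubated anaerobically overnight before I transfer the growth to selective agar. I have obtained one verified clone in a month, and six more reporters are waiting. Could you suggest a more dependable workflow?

Start by using much less water and many more cells. Fresh, taped plates keep the mixture wet, whereas dry agar probably draws the partners into contact. Transfer into clostridia can also be as rare as a few events per million recipients, so small pellets often yield nothing. This plan comes from C. ljungdahlii, where the evidence is limited and the cell amounts are only working values.

1. Pour rich, antibiotic-free 1.5% agar. Dry the plates unsealed and inverted at 37 °C for one to two days, or age them for two weeks. Brief airing is unlikely to suffice. Make them anaerobic before use.
2. Harvest 40 mL of recipient anaerobically at OD600 0.2–0.3. Collect 40 mL of donor and 10 mL of helper at 0.2–0.5.
3. Wash the E. coli in anaerobic medium and resuspend them in about 100 µL. Loosen the recipient pellet in its residual liquid and combine, staying as close to 100 µL as you can.
4. Spread and incubate anaerobically at 37 °C for 12–20 hours. Use no tape or bag, because the mixture should dry completely.
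5. Scrape into 2–3 mL of medium and reserve a sample for counting recipients. New transconjugants may grow poorly on surfaces, so embed the rest in medium with 1.5% low-melting agarose at about 37 °C, selecting for the plasmid and against E. coli. Allow three to seven days.
6. Verify clones by recovering the plasmid into E. coli and digesting it.

To check the benefit in your species, divide one mixture between fresh and dried plates at 100 µL and 1 mL, with equal cell numbers, in triplicate. Adopt whichever gives the most transconjugants per recipient.

If yields remain poor, try another replicon, which can change them around a hundredfold. Donor methylation also matters in some clostridia.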